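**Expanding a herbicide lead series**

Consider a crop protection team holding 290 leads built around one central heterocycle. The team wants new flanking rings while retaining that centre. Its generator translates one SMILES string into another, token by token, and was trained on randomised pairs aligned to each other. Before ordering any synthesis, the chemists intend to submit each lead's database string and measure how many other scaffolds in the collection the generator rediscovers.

For this class of model, atom order is a design decision. The start of a string tends to survive, probably because aligned training examples so often share it. A database string that opens on a flanking ring thus directs edits towards the centre. Placing the central heterocycle first can multiply scaffold recall under sampling several times over.

1. Match the core in every lead.
2. Generate many atom permutations with RenumberAtoms and write each with canonical=False.
3. Compare the matched atoms with _smilesAtomOutputOrder. Retain one string that starts in the core and completes it earliest, since a correct first atom alone is insufficient.
4. Draw several thousand multinomial samples at temperature 1.2, pruning irreparably invalid strings.
5. For a modest further benefit, preload the decoder with the opening core tokens, ensuring that they neither fix a substituent nor block an attachment point.

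Score each lead by the fraction of known Bemis–Murcko scaffolds recovered, omitting its own from both counts, and average. Support for the procedure is limited, so confirm on a subset that both recall and core retention exceed those from canonical and randomly rooted inputs.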